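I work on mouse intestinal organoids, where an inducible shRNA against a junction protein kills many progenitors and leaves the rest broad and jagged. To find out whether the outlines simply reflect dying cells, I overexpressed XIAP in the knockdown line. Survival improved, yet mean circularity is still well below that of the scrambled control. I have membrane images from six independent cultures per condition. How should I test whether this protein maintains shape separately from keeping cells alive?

A quick test against the scrambled control would blame the shRNA for anything XIAP does. In Drosophila intestinal stem cells, the related inhibitor DIAP1 can cause enlargement unaided, and bigger cells have more convoluted borders regardless of genotype. Together these effects can imitate a defect that survives rescue. The fly evidence is narrow and does not establish that XIAP behaves likewise, so measure both effects in your organoids.

First, make the essential missing line, XIAP with scrambled shRNA. Grow it beside the other three, image at the same culture age, and verify protection, for instance by reduced progenitor loss.

Second, extract area, circularity (4π × area/perimeter²) and major/minor axis ratio. The ratio helps you recognise cells that score poorly merely because they are elongated.

Third, overlay the area distributions. If XIAP alone broadens cells, the combined line must exceed that baseline to support apoptosis-independent enlargement. A tie leaves the question open.

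Fourth, plot circularity against area and obtain Spearman's coefficient for each line. You can skip matching if shape is unrelated to area or the area distributions agree.

Fifth, if matching is needed, select a window occupied by every line, verify similar areas inside it, and list the cell counts. Do not just subtract the XIAP-only average, since slopes may differ between lines.

Sixth, take one median per independent culture within the window. Use Mann–Whitney tests to compare the combined line with XIAP alone, which tests persistence, and with shRNA alone, which tests rescue.

Finally, move the window to see whether the answer holds, and present the all-cell results too, because broadening may be a true knockdown effect.

Apoptosis is unlikely to be the main explanation if matched knockdown cells stay equally jagged with XIAP and are more jagged than XIAP-only cells. You will not have excluded other death pathways.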